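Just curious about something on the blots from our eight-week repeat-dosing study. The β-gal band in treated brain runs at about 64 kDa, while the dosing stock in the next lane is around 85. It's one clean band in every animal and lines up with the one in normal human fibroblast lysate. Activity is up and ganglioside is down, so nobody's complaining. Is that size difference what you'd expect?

Yes, that's the size you'd expect. Human lysosomal β-galactosidase is made as a precursor of about 85 to 88 kDa, and recombinant enzyme is normally harvested in that form because it's what the producer cells secrete. Once it reaches the lysosome, proteases cleave it near the C-terminal end to give the mature 64 kDa form. The smaller piece, roughly 20 kDa, stays associated with the enzyme in the cell but separates on an SDS gel, and whether you see it depends on your antibody and gel percentage.

The match with normal human fibroblasts is just the comparison you want, since their enzyme is mostly mature. The shift is also useful evidence that your dose was taken into cells and delivered to lysosomes, which activity in a homogenate can't show by itself because the precursor also cleaves the usual artificial substrate. Together with the fall in ganglioside, it makes a convincing case that the enzyme is working in the right place. The lack of an 85 kDa band simply suggests that the last dose had been processed or cleared by the time you collected.

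There's nothing to fix. For the write-up, keep a blot with the stock, treated brain and fibroblast lanes side by side, ideally with a vehicle-treated brain, and label the bands as precursor and mature enzyme so nobody mistakes the shift for degradation.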